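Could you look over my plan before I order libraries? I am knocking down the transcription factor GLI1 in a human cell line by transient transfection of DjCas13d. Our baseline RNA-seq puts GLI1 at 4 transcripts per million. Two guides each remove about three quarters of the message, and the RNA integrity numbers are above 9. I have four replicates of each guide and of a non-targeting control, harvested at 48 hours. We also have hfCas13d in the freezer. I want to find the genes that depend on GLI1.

Expression changes in an experiment like yours arise from loss of the target and from any bystander RNAs that the enzyme cuts once target binding activates it. That second source grows with target abundance. Against a highly expressed transcript, DjCas13d can shift hundreds of genes while rRNA looks intact, and I would then recommend hfCas13d.

Your target sits at 4 transcripts per million, so there is very little of it to activate the enzyme. Keep DjCas13d and sequence the samples you have.

1. Prepare all twelve libraries together.
2. Compare each targeting guide with the non-targeting control, using a false discovery rate of 5%.
3. Prioritize genes that move in the same direction with both guides.
4. Confirm the main hits by an independent method, as you would for any knockdown.

Reports on these enzymes differ between labs, and no safe cutoff is established, so check in the finished counts that the Cas13d transcript holds steady between groups. Nothing here calls for repeating the experiment with another enzyme.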